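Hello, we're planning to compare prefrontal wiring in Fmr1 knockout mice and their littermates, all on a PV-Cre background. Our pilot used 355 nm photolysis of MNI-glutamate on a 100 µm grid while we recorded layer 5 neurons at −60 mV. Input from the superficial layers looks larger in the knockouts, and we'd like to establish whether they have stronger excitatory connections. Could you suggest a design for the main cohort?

Weaker inhibition could produce the same picture. Your laser recruits parvalbumin (PV) cells, whose early spikes can prevent excitatory neighbors from firing. If that brake is weaker in knockouts, identical wiring will yield larger maps. Bath GABA-A antagonists would trade this problem for epileptiform bursts.

Instead, give both genotypes Cre-dependent eNpHR3.0 virus 2–4 weeks before slicing. Verify comparable expression across the grid, because it spreads only 0.5–1 mm. In each genotype, use cell-attached recordings to find a 593 nm intensity that stops labeled cells from spiking to the flash.

Collect two maps per neuron, one ordinary and one with yellow illumination beginning 7 ms before each pulse and ending 60 ms after it. Total the EPSCs with 3–25 ms onsets and remove the expected spontaneous contribution.

Compare genotypes on the silenced maps, and give silenced-to-control ratios by layer. A gap that closes points to inhibition, while one that persists supports an excitatory difference. Support for this approach comes from one cortical area, so your paired maps must establish its effect in prefrontal cortex.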